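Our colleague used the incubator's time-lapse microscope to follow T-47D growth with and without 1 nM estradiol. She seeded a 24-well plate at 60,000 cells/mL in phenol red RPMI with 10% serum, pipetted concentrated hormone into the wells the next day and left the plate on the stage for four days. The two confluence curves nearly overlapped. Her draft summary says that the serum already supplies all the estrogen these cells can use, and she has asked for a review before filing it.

The curves do not support that conclusion. Medium with 10% serum supplies only about 7 pM estradiol, and phenol red contributes little. The likelier explanation is that the undisturbed cells released factors that promote growth and blunt the response to hormone. A dense culture accumulates them sooner, whichever instrument is watching. A higher dose, daily spikes or extra volume will not substitute for taking the old medium out.

She should repeat the run as follows.

1. Seed near 10,000 cells/mL, include the original density for comparison, and allow overnight attachment.
2. Prepare fresh, warm treatment medium each day, adding 5 µL of 1 µM estradiol to 5 mL for 1 nM. Match the solvent in the vehicle medium.
3. Remove essentially all the seeding medium, a few wells at a time, and immediately run 500 µL of the appropriate medium down the wall.
4. Repeat this complete exchange between scans every 24 hours, including in vehicle wells. At each density, also keep treated and vehicle wells unchanged after the first dose.
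5. At days two and four, calculate (treated − blank)/(vehicle − blank), using cell-free wells as blanks and each condition's own vehicle. Choose conditions that sustain the response while cells remain subconfluent.
6. Inspect the images after each exchange. Replacement tends to slow control growth, but suddenly bare patches suggest aspiration losses.
7. Count cells at the end, since covered area also reflects cell spreading.

To test the explanation, she can add one-fifth volume of filtered three-day conditioned medium at each change, with fresh medium as the comparison. A smaller response would point to secreted inhibitors.

The supporting evidence comes from one laboratory and mostly from three-day MTT assays. Her repeat must therefore establish how much replacement helps in her own cells over four days of imaging.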